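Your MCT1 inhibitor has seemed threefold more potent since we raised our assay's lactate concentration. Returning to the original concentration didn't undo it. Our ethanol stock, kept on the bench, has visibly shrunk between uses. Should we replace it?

Yes, replace it. Ethanol has most likely evaporated and concentrated the inhibitor, so you are dosing more than you calculate. That explains both the shrinking stock and why restoring the lactate concentration changed nothing. Higher lactate would also make a competitive inhibitor look weaker. Evaporation alone would require losing about two thirds of the volume, beyond what you pipetted out.

Keep the old tube for one comparison:

1. Make a fresh stock from powder. Anhydrous DMSO is much less volatile, and 10 mM is typical if the stated solubility allows. Ethanol is fine if you prefer to keep the vehicle unchanged.
2. Run old and fresh stocks on the same plate at the original lactate concentration. Use eight to ten threefold dilutions in triplicate, with solvents matched across all wells, ideally at 0.1% or less.
3. Compare both IC50s with your historical value. If the fresh stock matches it and the old one remains threefold more potent, discard the old one. Topping it up won't give a reliable concentration.

If both stocks look too potent, check whether anything else changed along with the lactate. Start with preincubation time and serum or albumin content, since longer exposure or less protein binding can increase apparent potency. Then check buffer pH, because MCT1 is proton coupled, and cell density, because fewer cells deplete less of a tight-binding inhibitor. Restore the original settings with fresh buffer, and thaw an earlier passage if the shift persists.

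Store the replacement in single-use aliquots in gasketed screw-cap vials at -20 °C or colder, and let them reach room temperature before opening. Marking the liquid level makes future losses easy to spot.

Flag the results obtained with the shrinking stock and repeat any that matter, including the lactate comparison. The concentration probably drifted over time, so a single correction factor won't rescue them.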